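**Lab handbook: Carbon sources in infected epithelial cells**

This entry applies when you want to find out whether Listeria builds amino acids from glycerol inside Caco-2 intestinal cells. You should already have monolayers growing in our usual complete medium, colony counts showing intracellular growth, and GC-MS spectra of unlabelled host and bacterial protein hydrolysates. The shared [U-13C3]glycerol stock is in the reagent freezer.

Supply the tracer without glucose, from infection until harvest about six hours later.

1. Grow the monolayers in their usual medium beforehand, because prolonged glucose deprivation can damage host cells.
2. At infection, wash and change to glucose-free medium with 20 mM labelled glycerol and 2 mM glutamine. Do not leave a little glucose to support the cells. In J774A.1 macrophages, just 2.5 mM can erase host and bacterial labelling while cultures look fine.
3. Make all subsequent media glucose-free too, so that a routine change does not undo the switch. Dialysed serum is a reasonable but untested precaution.
4. Include tracer wells with glucose in your first run, since the effect is not established for Caco-2. Compare enrichment, viability and colony counts.
5. Analyse host and bacterial protein separately and correct for natural abundance. Two blank fractions suggest failed delivery, whereas clearly higher bacterial enrichment suggests direct use.
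6. State the medium when reporting results, because bacteria in glucose-fed cells may rely less on glycerol.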